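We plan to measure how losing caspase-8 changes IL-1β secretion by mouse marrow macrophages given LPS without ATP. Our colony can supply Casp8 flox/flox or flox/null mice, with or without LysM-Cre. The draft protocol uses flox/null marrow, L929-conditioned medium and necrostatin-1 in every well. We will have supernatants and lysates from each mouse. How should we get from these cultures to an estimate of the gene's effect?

The usual approach maximizes deletion with a null allele and protects every well from necroptosis. Its flaw is that the cells may not be deficient, and the protection can hide the response. The design follows from what produces each reading.

First, a reading comes from the cells present at harvest. If a fraction d deletes the gene, and those cells leave s descendants for each one left by an undeleted cell, the final deficient fraction is ds/(ds + 1 − d). Whenever gene loss harms survival, escapers can take over, so deletion must be measured at the end.

Second, we don't know d or s, so the formula cannot choose a genotype. Flox/null marrow in L929 medium has failed to give deficient macrophages. Early progenitor death is one possible reason, but the medium or construct could be responsible. Flox/flox marrow with myeloid Cre can yield them in 100 ng/mL M-CSF without rescue, although neither change is a proven improvement.

Third, necrostatin-1 suppresses ATP-independent IL-1β secretion. A genotype difference measured under the drug shows only what remains after that suppression, so the main comparison needs intact RIPK signaling.

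These points give the steps.

1. Grow flox/flox marrow from about three Cre-positive and three Cre-negative mice in DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL M-CSF. Grow some in your usual medium too, because results differ between labs and evidence on yield is thin.
2. On day 6, replate at 1.75 million cells per well in six-well plates.
3. On day 7, check viable yield, residual floxed allele, caspase-8 protein and resting LDH.
4. Add LPS, with 30 µM necrostatin-1 only in parallel wells, and measure IL-1β and LDH.

If caspase-8 persists, don't call the cells knockouts. If yield is poor or death is high, try a Ripk3- or Mlkl-deficient background with matched controls, accepting that Ripk3 loss alters cytokines. With good yield and deletion and modest death, report the Cre-positive minus Cre-negative difference from the inhibitor-free wells.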